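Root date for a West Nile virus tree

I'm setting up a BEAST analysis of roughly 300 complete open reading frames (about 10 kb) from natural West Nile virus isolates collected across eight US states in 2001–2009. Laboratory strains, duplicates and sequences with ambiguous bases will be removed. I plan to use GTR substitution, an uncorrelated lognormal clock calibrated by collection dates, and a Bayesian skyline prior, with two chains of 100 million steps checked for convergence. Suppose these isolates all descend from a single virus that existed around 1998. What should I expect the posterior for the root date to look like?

A tip-dated clock learns the substitution rate from the extra divergence accumulated by later isolates, then uses that rate to date their common ancestor. West Nile virus changes at roughly 4 to 5 × 10^-4 substitutions per site per year, so a 10 kb reading frame gains about four or five substitutions annually. Your eight-year window therefore spans roughly 30 to 40 substitutions per lineage, which is ample signal with 300 sequences.

The root lies before every sample, so its date is an extrapolation. That would be troublesome over many decades, but here it reaches back only about three years, and even a 20% rate error would shift that interval by well under a year. Removing laboratory strains also excludes the likeliest mismatches between dates and divergence.

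Expect a single peak near 1998, with a 95% highest posterior density interval roughly one to three years wide and a slightly longer tail toward earlier dates. Both converged chains should give essentially the same distribution, dating the sampled isolates' most recent common ancestor.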